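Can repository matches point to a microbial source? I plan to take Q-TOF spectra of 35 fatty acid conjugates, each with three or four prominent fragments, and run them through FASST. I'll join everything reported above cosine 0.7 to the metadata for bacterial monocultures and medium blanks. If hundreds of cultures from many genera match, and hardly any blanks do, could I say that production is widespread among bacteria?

Best answer: Consider what is actually being compared. Your evidence would be a similarity between condensed records, read as though it applied to the complete ones. Condensing probably conceals the points of disagreement, so the comparison is too generous.

In your case, the index holds simplified spectra. Bacteria make plenty of lipids that sterile medium lacks, and some may share your prominent fragments while differing elsewhere. These would match in cultures and be absent from blanks, just as real products would. You could therefore credit many genera with compounds they don't make. With fragment-poor lipid queries, most reported hits can fail on the full data, far too many to weed out by viewing selected mirror plots.

A FASST hit is a nomination, and each needs a new score from its raw spectrum before it enters your tally. Pull the scans through a spectrum resolver and put unretrievable ones aside. Match unfiltered peaks one-to-one within 0.02 Da, and compute the cosine with unmatched peaks included in the denominator. Start by requiring more than 0.7 and three matched ions, then count cultures and blanks. If the pattern persists, report putative occurrence across those genera, and confirm the important matches against standards run under identical conditions.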